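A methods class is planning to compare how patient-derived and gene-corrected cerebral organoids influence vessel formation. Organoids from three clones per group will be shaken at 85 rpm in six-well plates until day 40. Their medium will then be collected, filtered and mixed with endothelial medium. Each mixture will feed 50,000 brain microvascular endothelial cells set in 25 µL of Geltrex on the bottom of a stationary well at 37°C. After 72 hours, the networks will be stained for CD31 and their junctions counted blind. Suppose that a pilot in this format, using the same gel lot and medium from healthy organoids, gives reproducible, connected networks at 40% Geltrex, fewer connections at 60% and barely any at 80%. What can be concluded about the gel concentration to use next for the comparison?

The pilot points to 40%, and it carries weight because it used your format, gel lot and type of conditioned medium. The question is whether something could make that result a poor guide to the comparison.

A dilute gel might be too fragile to last, but these wells are stationary and the networks were reproducible. The shaking applies only to the organoids. Differences between gel lots are covered by using the same one, and poor growth in organoid medium is ruled out by the networks themselves.

Could 40% support networks so well that it hides a patient effect? Nothing shows that junction counts are at a ceiling, and connected networks leave plenty of room to detect a loss. A gain might be harder to see, but that possibility does not justify moving to a gel in which even healthy medium performs poorly.

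The less secure assumption is that the cells stay suspended. Diluted Geltrex sets more slowly and is softer, so cells could sink and connect along the bottom of the well. That would also produce reproducible, CD31-positive networks that become sparser as the gel concentration rises, and blind counting would not reveal it. The groups could still be compared, but you might be measuring spreading on a coated surface while describing it as three-dimensional vessel formation. The pilot as described does not tell us whether this happens, although the existing wells can.

I would use 40% Geltrex from the same lot for both groups. It is the best of the three concentrations tested, though not necessarily the optimum. I am fairly confident that it will give countable networks again, while any patient effect remains unknown. Before starting, focus through a few stained pilot gels, or take a z-stack, to see whether the networks lie above the well bottom. If they lie mainly on it, report the result as a surface network assay.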